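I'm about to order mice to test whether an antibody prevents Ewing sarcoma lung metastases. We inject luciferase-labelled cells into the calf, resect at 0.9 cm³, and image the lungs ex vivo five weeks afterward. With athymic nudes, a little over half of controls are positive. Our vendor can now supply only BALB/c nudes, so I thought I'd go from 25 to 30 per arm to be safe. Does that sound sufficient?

Change the endpoint first. In BALB/c nudes, expect nearly all lungs to be dark, even though perhaps 50–60% of controls carry tiny metastases. Extra mice won't make those visible.

Fix every lung and score evenly spaced H&E sections as your primary outcome. Power on that incidence: for 80% power at two-sided 5% significance, 60% versus 20% needs about 23 evaluable mice per arm, while 60% versus 30% needs 42.

Experience elsewhere is mixed, so before placing the full order, run about ten untreated animals through both imaging and histology.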